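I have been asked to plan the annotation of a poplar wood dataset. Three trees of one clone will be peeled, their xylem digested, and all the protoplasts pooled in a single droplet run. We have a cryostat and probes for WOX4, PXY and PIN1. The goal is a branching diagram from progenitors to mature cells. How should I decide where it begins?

Batch effects would ordinarily come first, but there is only one run. What concerns me is the temptation to let three genes name a population in a preparation different from the one that earned them their reputation. Distinctions drawn in one context can dissolve in the next. In LysM-EGFP mice, brightness separates neutrophils from monocytes in health, yet barely does so in a Listeria-infected spleen.

My changed context is the peeled stem, which has lost most cambial initials. Poplar ray parenchyma expresses the same three genes, so it could top the ranking, and I would draw its lineage backward. Our probes might even agree, by staining rays close to the cambium. Since labs report different outcomes, I must find out whether it happens here.

I'll establish the ends first, by laser-microdissecting fibers from transverse sections, pitted vessels from tangential sections, and rays from the centre of tangential sections. Each cluster gets a name only if whole-transcriptome correlation agrees with shared upregulated genes, at twofold enrichment and adjusted P below 0.05. Then I'll look for ray and fusiform origins among what remains.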